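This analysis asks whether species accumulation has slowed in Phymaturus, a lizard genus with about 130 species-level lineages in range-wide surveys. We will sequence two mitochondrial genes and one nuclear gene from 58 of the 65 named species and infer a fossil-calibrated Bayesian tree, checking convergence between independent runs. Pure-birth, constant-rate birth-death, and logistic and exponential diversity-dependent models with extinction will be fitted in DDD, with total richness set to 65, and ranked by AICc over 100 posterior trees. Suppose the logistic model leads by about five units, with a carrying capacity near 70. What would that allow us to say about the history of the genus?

These models draw their evidence from the spacing of branching times. Diversity dependence is favoured when splits become scarce towards the present, and the richness setting tells the likelihood how much of that scarcity is due to missing tips. Setting it to 65 allows for only seven missing species. If the roughly 130 surveyed lineages are real species, however, we are missing about 72, and our tree contains about 45% of the genus instead of 89%.

That gap is large enough to produce the result by itself. Even random omission removes recent nodes disproportionately, and unnamed lineages are likely to be close relatives of named species, which concentrates the loss further. A genus that diversified at a constant rate could therefore appear to level off. A carrying capacity near 70 is just what we would expect from a curve flattening as it approaches the total we supplied. Five AICc units is modest support, and neither convergence nor agreement across 100 trees helps, because every tree omits the same lineages.

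We could therefore say only that branching among the named species declines towards the present. We could not conclude that speciation has slowed or that the genus is nearing an ecological limit.

We will instead add the candidate lineages to the tree wherever tissue or sequences are available, and refit with totals of 65, about 100 and 130, since some candidates may prove to be populations. Because the missing-species correction does not capture selective omission of young lineages, we will also simulate constant-rate trees of 130 tips, prune them to 58 by preferentially dropping recent splits, and count how often the logistic model wins by five units. We will report a slowdown only if it survives the fuller sampling and exceeds what that pruning produces.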